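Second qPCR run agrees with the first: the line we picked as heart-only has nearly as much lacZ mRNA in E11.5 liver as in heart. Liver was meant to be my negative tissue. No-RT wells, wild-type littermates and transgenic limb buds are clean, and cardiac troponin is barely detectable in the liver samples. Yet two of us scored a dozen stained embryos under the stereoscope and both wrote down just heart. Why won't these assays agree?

My best bet is that the liver does express lacZ and your whole mounts are missing it, which can happen even when embryos look clearly heart-only. Your controls argue well against genomic DNA, nonspecific amplification and heart contamination, whereas two observers of intact embryos share the same blind spot.

I'd consider these causes, in order:

1. The stain is hidden, or is not getting in. E11.5 liver is full of blood and lies directly beneath the heart, so its blue is probably masked or credited to the heart. It is also dense and covered by body wall, which may limit penetration.

2. Activity per cell is low. Weak expression across many liver cells can yield as much RNA as a strong patch of heart, yet disappear after fixation. Fix lightly and stain longer. Compare raw Cq values too, since a reference gene that differs between organs can exaggerate the liver level.

3. The liver RNA makes no active enzyme. Read-through or aberrant splicing at the insertion site could produce a transcript that your primers still detect. Strand-specific RT-PCR and 5′ RACE would investigate that.

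Today, take the liver out of an embryo you have already stained and slice it open. Blue cells absent from wild-type liver would settle it, but a white interior would not.

Then wax-embed three of your stained embryos and a stained wild type through ethanol and paraffin mixtures. Tell your histology service to avoid xylene, which can dissolve the blue. Cut 5 µm sections through heart and liver, viewing some without counterstain and their neighbours with H&E. Look for blue cells on at least two sections, and note which they are, because the liver is haematopoietic at this age and the source could be the round, dark erythroblasts in the sinusoids.

If those livers are blank, section before staining to rule out poor penetration. Fix transgenic and wild-type embryos in 0.2% glutaraldehyde for 30 minutes on ice, sink them in 30% sucrose, and cut 12 µm sagittal cryosections containing both heart and liver. Stain overnight at 37°C and pH 7.4.

If the heart stains and the liver stays blank, run a chemiluminescent beta-galactosidase assay on unfixed lysates. Activity above wild type points to the second cause, and none favours the third.

Meanwhile, use limb bud as your negative tissue and hold off calling the line heart-only.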